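A plasma arginine assay is meant to tell you how much of that amino acid circulates in a mouse. Yet if the blood waits on ice, arginine can plunge while ornithine climbs, probably because the enzyme arginase is still at work in the tube.

Removing enzymes is no guarantee either. When an enzyme's doubly hydroxylated arginine product stands in protein-free solution, it disappears, apparently yielding singly hydroxylated forms that can pass for intermediates. Both analyses risk assigning to the original sample something made during the wait.

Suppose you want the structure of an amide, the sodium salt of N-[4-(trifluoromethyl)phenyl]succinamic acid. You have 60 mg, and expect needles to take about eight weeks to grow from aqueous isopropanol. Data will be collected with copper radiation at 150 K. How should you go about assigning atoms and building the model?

Here too, a long interval separates preparation from measurement, and any continuing reaction will trade the original substance for a later one.

| Part | Blood | Enzyme assay | Crystallisation |
|---|---|---|---|
| Wait | On ice | After protein removal | In wet solvent |
| Original | Arginine | Doubly hydroxylated form | Synthesised salt |
| Possible mistake | Low circulating level | False intermediate | Product given the parent's formula |

The chemistry differs, and crystal growth can't simply be skipped, so you must identify what emerges. A related urea carboxylate, also with NH para to CF₃, can have that CF₃ converted into COOH over weeks in aqueous ethanol. For your amide this is only a suspicion, which you can test before modelling disorder.

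- Reserve some starting solid, and compare it with the mother liquor and washed crystals by accurate-mass negative electrospray. Look for an ion 23.998 Da lighter.
- Leave out the group's terminal atoms and examine the difference map. A planar carbon with two peaks at about 1.21 and 1.31 Å indicates an acid, while two at 1.25 Å indicate carboxylate.
- If it is carboxyl, refine two unrestrained oxygens and recount the sodium ions. Use split fluorines only when the map and mass support CF₃.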